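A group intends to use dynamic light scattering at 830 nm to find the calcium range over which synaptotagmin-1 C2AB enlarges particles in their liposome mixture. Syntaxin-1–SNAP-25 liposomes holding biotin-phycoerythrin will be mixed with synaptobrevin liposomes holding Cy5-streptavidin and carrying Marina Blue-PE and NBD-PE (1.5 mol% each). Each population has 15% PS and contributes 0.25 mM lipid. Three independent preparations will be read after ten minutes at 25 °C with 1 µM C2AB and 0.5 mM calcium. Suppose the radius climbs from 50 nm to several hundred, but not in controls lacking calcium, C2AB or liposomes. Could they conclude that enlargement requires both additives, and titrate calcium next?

Dynamic light scattering measures how quickly scattered intensity fluctuates, which gives a diffusion coefficient and hence an apparent radius. To read a larger radius as enlargement, the light must be scattered light, the slower motion must reflect size, and the particles must involve the liposomes.

Could the labels corrupt the signal? Marina Blue, NBD, phycoerythrin and Cy5 all absorb well short of 830 nm, so neither fluorescence nor absorptive heating should matter. Could the solvent slow diffusion? Neither 1 µM protein nor 0.5 mM calcium can change viscosity severalfold. Multiple scattering might appear as the suspension clouds, but it tends to lower the apparent radius, so it would not manufacture this rise.

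Might the large objects be calcium-induced protein aggregates or a salt precipitate? The liposome-free control contains those ingredients and shows no such signal. Calcium acting alone on PS is excluded by the control without C2AB, and calcium-independent bridging by the control without calcium. Stray dust would hardly favour the complete mixture across three independent preparations.

What about the biotin and streptavidin? They start in separate compartments, and any crosslinking by residual external material would also occur in the liposome-containing controls. If it followed leakage triggered by calcium and C2AB together, the enlargement would still require both.

That leaves the meaning of enlargement itself. Clustered vesicles and fused vesicles both diffuse slowly, and the strong weighting towards large particles means that a minority can dominate the reading. These limits would matter for a claim about fusion, SNARE dependence or the fraction of vesicles involved. The group claims only that particles get bigger, and wants the calcium range over which this happens. Either mechanism satisfies that claim, and a shift from 50 nm to several hundred is large enough that imprecise sizing of a mixed population does not threaten it.

On the supposed result, they can conclude that enlargement under these conditions requires both calcium and C2AB, and go straight to the calcium titration.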